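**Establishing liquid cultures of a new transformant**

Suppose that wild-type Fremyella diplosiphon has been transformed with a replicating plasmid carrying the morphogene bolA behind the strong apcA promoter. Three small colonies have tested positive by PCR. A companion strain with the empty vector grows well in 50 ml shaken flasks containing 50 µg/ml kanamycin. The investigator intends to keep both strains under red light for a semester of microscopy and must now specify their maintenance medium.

The bolA strain should start at 3.5 µg/ml kanamycin, about one fifteenth of the control's dose. Treat this as the probable ceiling and keep a backup near 2 µg/ml. Copying the control's medium, or even cutting its dose fivefold, can destroy every culture. Stronger selection is thought to favor extra plasmid copies and hence lethal amounts of BolA, although this mechanism is unconfirmed.

For any other construct or host, test twofold dilutions from the empty-vector dose down to about one thirty-second of it. Carry each through several subcultures, since the first flask may grow at roughly four times the sustainable dose. At every transfer, pellet a sample. A blue or pink supernatant contains released phycobiliproteins and signals lysis.

Adopt a dose that permits repeated growth without lysis and retains the plasmid. Test plasmid-free cells alongside. If they also survive, use early passages and verify the plasmid often instead of adding kanamycin. Finally, confirm elevated BolA by immunoblot against the empty-vector strain grown at the same low dose.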